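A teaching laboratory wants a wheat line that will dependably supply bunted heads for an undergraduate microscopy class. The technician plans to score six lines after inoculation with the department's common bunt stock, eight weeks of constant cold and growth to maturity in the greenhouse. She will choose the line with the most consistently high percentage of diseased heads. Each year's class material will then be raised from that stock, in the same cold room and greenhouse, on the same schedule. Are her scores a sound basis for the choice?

**1. When can greenhouse bunt scores mislead?**

They can mislead when a fixed cutoff converts them into a judgment about resistance outdoors. Some genes that hold disease to 10% of heads or less in the field exceed that level with identical inoculum after prolonged vernalization and greenhouse growth. Anyone discarding genes for farm use should first compare each line's verdict in both settings.

**2. Which fact settles the technician's case?**

The class plants will be grown exactly as the scored plants are. Her measurement is made under the conditions she wants to predict, and she is claiming nothing about a crop. A line that bunts heavily in her greenhouse serves the students equally well whether it would be diseased or clean outside.

**3. What should she do?**

She should compare the percentage of bunted heads across replicate pots and favor a line that is high in all of them. Field plots would add nothing to this decision. She should pick the line from her indoor scores and raise the class material as planned.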